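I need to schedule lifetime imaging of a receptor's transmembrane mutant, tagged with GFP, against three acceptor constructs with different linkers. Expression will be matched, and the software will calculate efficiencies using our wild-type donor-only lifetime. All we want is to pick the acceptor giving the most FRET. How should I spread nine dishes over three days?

There is a borrowed constant here, and its error will land in the results. Protein unfolding fits can go similarly astray, with an imposed two-state model probably turning local stabilisation into an exaggerated global gain. My mutation could well move the donor's baseline as much as FRET does, making every efficiency wrong.

To change our choice, though, that error would have to reorder the candidates. All three use the same donor, and in E = 1 − τDA/τD the shortest lifetime wins whatever common reference I enter.

I'll keep the software setting, image one independently transfected dish per acceptor each day in rotating order, and choose the one that ranks highest across days.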